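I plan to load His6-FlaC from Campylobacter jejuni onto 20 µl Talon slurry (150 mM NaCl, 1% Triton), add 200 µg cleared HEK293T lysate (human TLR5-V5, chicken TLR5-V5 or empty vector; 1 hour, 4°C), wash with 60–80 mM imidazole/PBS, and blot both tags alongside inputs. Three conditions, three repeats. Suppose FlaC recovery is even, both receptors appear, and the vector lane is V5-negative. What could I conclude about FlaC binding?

The empty-vector lane shows that the V5 bands depend on receptor expression. It contains no tagged receptor, however, so it would be blank whether TLR5 binds FlaC or simply sticks to Talon. All three conditions contain FlaC, so none tests whether FlaC is needed.

Washing with 60–80 mM imidazole is stringent for cobalt resin and should remove most weak histidine-mediated binding. It does little against hydrophobic adsorption or aggregation, both realistic for an overexpressed membrane receptor moved from Triton into PBS. Retention of roughly 1% of the input could give a clear band, and both orthologues could behave alike. The constructs also need checking, because many V5 vectors append a His6 tag, which would bind the resin directly.

The result would therefore show that both receptors are retained on FlaC-loaded beads, without establishing binding to FlaC. Each receptor lysate needs a parallel pull-down on unloaded Talon, and ideally on beads carrying an unrelated His6 protein, with identical washes and exposure. Clear enrichment with FlaC would support a specific association, although demonstrating direct binding would require purified components.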